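How empty is a negative control? Pichia yeast can be made to secrete a protein when given methanol. Yet on a colony blot, a strong secretor may stain just as heavily with none. Probably the promoter leaks, the membrane collects the product for hours, and the stain reaches its ceiling.

Fibroblasts carrying large T, an inhibitor of the damage-response protein p53, are often counted as having no p53. Prolonged, heavy DNA damage can nevertheless induce its target genes, probably by rousing protein that was only held in check. In each case, the label promises more than the intervention delivers. Users of our transplantation service should bear this in mind.

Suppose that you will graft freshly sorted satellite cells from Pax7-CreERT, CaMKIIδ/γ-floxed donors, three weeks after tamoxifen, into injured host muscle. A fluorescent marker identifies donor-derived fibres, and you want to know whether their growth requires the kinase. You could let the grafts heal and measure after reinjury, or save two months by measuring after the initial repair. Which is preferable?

The quicker route assumes that an inactivated system contributes nothing, when a remnant can produce much of the normal response. Donor cells may still contain kinase, as the fibroblasts contain p53, and fibre growth, like the stain, may look complete on a partial supply. You could then wrongly judge growth independent of CaMKII.

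We recommend reinjury. CaMKII can persist in quiescent satellite cells for at least three months after deletion, on preliminary evidence, so holding donors longer is unreliable. Proliferation during the first repair should dilute it, though this needs verifying in grafts. Allow eight weeks, then recover marked myoblasts from a separate set of hosts and blot them beside cells from control grafts. If a band remains, look for unrecombined cells and host fibroblasts. Once loss is confirmed, reinjure the grafted muscles and measure marked fibres at 14 days.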